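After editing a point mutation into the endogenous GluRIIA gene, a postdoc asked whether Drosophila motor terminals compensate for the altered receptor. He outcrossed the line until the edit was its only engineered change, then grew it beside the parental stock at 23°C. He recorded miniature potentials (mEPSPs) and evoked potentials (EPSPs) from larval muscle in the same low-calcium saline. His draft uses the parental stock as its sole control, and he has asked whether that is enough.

The parental stock is the right control, and his analysis can go ahead.

More would be needed if he had impaired the receptor by expressing a transgene with muscle Gal4. A driver can lower quantal size and raise quantal content on its own, which makes driver and driverless animals different baselines. Rearing at about 29°C or above would raise a second concern, since heat combined with receptor impairment can make compensation fail. His larvae carry only an edit in the native gene and developed at 23°C, so neither cause is present.

He should finish the work as follows.

1. Apply the same recording quality criteria to both genotypes, and compare input resistance, since it affects the size of voltage responses.
2. Find the mean mEPSP and mean EPSP at each junction. Divide the EPSP by the mEPSP to estimate that junction's quantal content.
3. Compare all three measures between genotypes, without treating individual events as independent replicates.
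4. Divide the mutant's average mEPSP by the parental average to obtain m. Do the same with quantal content to obtain q.
5. If m is below 1, compare q with 1/m. A value near 1/m, with an unchanged EPSP, means full compensation. A value between 1 and 1/m means partial compensation, and a value of 1 or less means none. For instance, an m of two thirds would require a q of 1.5 for full compensation.
6. Report the ratios with their uncertainty, along with the rearing temperature, the calcium concentration, and whether he corrected for nonlinear summation.

Whichever outcome he finds, he can read it as the response to the edited receptor. A driver group would control for something his animals do not carry, and the experiment was already done in cool conditions.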